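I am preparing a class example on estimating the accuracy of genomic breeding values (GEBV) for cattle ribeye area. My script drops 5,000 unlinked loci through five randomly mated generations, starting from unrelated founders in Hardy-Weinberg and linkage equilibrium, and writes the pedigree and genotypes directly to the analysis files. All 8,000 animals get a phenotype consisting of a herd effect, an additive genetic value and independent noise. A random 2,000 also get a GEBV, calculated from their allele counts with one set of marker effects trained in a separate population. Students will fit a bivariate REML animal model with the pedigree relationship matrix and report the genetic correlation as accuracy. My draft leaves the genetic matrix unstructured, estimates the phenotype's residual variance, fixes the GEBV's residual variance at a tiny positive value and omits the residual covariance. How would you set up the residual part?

The residual for the GEBV has to hold whatever part of that number is not inherited additively through the pedigree. In your script, the number is a sum of allele counts multiplied by fixed weights. A calf's GEBV is therefore its parents' average plus a Mendelian sampling term, which is exactly what the animal effect describes. It is a trait with a heritability of one.

Does error in the estimated marker effects need somewhere else to go? Those errors make the GEBV an imperfect predictor, but each wrong weight travels with its allele just as a correct one would. They belong to the GEBV's genetic variance and lower its correlation with the true breeding value, which is the accuracy you want students to estimate. A residual could arise from genotyping mistakes, wrong parentage or different prediction equations for different animals, but you write the files directly and use one set of effects.

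Actual allele sharing does vary around the pedigree expectation, although the model's Mendelian sampling term allows for the resulting differences among relatives. With 5,000 unlinked loci, equilibrium founders and random mating, its assumptions should hold closely. Choosing the 2,000 animals at random also avoids selection bias.

A residual covariance would require the noise in an animal's phenotype to find its way into that animal's GEBV. That can happen when its own record helps train the marker effects, but your training population is separate and your noise is independent. With essentially no GEBV residual, there is also nothing for the phenotype's residual to covary with. Freeing these parameters would ask REML to estimate a variance on its boundary and a barely identifiable covariance, inviting convergence trouble in class.

I would keep the residual part exactly as drafted, with the phenotype's variance estimated, the GEBV's fixed at a tiny value and no covariance. I am confident because that structure follows from how you generate the data. The tiny value simply keeps the residual matrix invertible.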